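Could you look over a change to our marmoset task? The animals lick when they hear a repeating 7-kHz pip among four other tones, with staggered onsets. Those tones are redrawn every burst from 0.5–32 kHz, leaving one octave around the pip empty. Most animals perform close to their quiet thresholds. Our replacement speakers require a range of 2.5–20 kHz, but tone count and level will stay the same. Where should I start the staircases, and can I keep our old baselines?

Allow for thresholds about 20 dB higher, and collect new baselines. Your usable range shrinks from five octaves to two, so density predicts only 10 log10(5/2), or 4 dB. That calculation ignores whether the pip still stands out. Confining a few random tones to three octaves around a signal can largely remove easy segregation, even with the gap unchanged.

1. Express each animal's threshold relative to quiet. Your best performers have the most to lose, so the animals may become more alike.
2. Measure threshold with four tones within a third of an octave of 7 kHz, keeping level and timing. This is your first estimate for the new range with all sounds from one speaker.
3. Start comfortably above that estimate. Until you have it, raise starting levels and ceilings by about 20 dB, within safe limits.
4. Interleave both ranges on the old speakers, adding a condition matched in tones per octave to separate bandwidth from density.

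The 20 dB rests on limited human evidence, so let those sessions establish the marmoset value.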